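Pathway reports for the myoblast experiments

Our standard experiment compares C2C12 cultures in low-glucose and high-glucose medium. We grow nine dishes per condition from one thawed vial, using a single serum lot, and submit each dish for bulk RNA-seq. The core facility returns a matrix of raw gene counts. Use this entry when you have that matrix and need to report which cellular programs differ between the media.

Complete steps 1 and 2 before choosing a GSEA permutation type. With very uniform dishes, the customary phenotype permutation can produce false hits despite generous replication.

1. **Estimate dispersions in edgeR from the raw matrix.** Dispersion measures variation beyond counting noise. Values of roughly 0.01 or less signal high risk. Cultures vary, so repeat this for every experiment.

2. **Plot score against abundance.** After median-of-ratios normalization, calculate SNR = (μ1 − μ2)/(σ1 + σ2), the difference in group means over the sum of their standard deviations. Order genes by mean count and make one boxplot per 1,000 genes. Disregard widening confined to counts under a few tens. Continued widening means abundance is inflating scores. This plot decides intermediate cases.

3. **If the boxes keep widening, switch to preranked GSEA.** Load all expressed genes with their signed SNR, use gene-set permutation, and set the enrichment statistic to classic. This is the choice that matters most. Under default weighting, a few abundant, changed genes can dominate a set, and relabeled samples contain no comparably extreme scores, so an ordinary set appears significant. The classic statistic uses list position alone.

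4. **If the boxes stay even and dispersions are mostly above 0.1, retain phenotype permutation.** Biological variation is then large enough to restrain the scores.

5. **Audit the hits.** Inspect leading edges, because a result resting on a few high-count genes says little about a pathway. You can also submit size-matched random sets. More than the occasional one at FDR below 0.05 suggests that the test is miscalibrated.

6. **Confirm important pathways with camera.** Gene-set permutation overstates significance for correlated genes, and random sets will not detect this. Camera accounts for correlation. Neither permutation type is known to have better error control overall.

Do not assume this procedure carries over to single-cell data, for which it has not been established.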